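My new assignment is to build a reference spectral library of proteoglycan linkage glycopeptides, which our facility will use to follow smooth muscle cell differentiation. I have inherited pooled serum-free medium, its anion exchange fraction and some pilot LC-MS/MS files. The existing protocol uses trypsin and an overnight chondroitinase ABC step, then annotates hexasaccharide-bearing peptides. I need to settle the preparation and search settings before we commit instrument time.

Whatever I miss now will be missing from every analysis that uses this library. My chief concern is nucleic acid, which anion exchange collects even from serum-free medium. It can inhibit chondroitinase so much that an overnight digest leaves mainly octasaccharides, and the inherited search would give no warning. Nuclease therefore has to precede the lyase.

1. I will desalt the fraction and reserve a portion as a no-nuclease control.
2. The remainder gets benzonase at 37 °C for two hours. My buffer will be 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2.
3. If the pilot shows plentiful nonsulfated oligosaccharides, I will match their fragmentation against hyaluronan and chondroitin standards. Confirmed hyaluronan calls for Streptomyces hyaluronidase, which spares chondroitin: 300 mU every hour for four hours per 20 µg of glycosaminoglycan, followed by overnight incubation. This is secondary, since competition from hyaluronan is less certain.
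4. I will heat-inactivate, remove the fragments by ultrafiltration and then start the chondroitinase digest.
5. My serine modifications will follow 993.2809 + 379.1115n + 79.9568s Da, with s sulfates, n from zero to four extra disaccharides, and optional sialic acid at 291.0954 Da. The pilot files get the same search. I will prune the list only after verifying spectra.
6. For each remnant size, I will pool intensities across charge states, adducts and sulfate losses, and compare against the control. With both cleanup digestions, roughly nine tenths of the linkage signal can be hexasaccharide.
7. In negative mode, I will inspect m/z 458.06 for singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. I want tetrasaccharides below about 1% of released products, with no larger pieces.

The basis for this is slim and comes from pronase preparations. Our shift will probably depend on nucleic acid load and enzyme dose, so I will let the control tell me how much it matters here.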